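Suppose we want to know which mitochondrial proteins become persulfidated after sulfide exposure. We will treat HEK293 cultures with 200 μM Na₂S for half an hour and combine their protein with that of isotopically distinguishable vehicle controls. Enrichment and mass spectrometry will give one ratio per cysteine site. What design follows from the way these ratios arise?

A ratio reports induction only if treatment adds persulfide beyond the resting level. In these cells, this pulse measurably does so at almost no sites, whereas matched Na₂S₄ lifts nearly all those quantified. Yet a failed assay could also look flat, so two arms cannot settle the matter. You need polysulfide as a third. Nor can you borrow an answer: labs' results differ for unknown reasons, with salts raising total persulfidation in several other cell types over 1 to 24 hours. Therefore pilot all three arms in your assay, and scale up Na₂S only if it beats vehicle.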